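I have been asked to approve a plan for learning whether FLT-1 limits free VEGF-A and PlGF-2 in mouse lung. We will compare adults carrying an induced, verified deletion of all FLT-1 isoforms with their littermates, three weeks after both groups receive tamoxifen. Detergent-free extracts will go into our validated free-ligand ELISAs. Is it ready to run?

Tamoxifen could have effects of its own, but both groups get it.

What makes me pause is that we are disabling one binder and watching two of its partners. If a treatment has to dislodge them, it may free them unequally, and whichever stays put looks as though it was never held. A neutralizing antibody can do this, releasing VEGF-A from recombinant FLT-1 while leaving PlGF-2 bound, despite their overlapping sites. With an antibody, I would test each ligand's displacement from preformed complexes before interpreting a flat level.

But that error requires a receptor that is still there to hold the resistant ligand, and our deletion removes the protein itself. A displacement assay would have nothing to test. I will approve the plan as written.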